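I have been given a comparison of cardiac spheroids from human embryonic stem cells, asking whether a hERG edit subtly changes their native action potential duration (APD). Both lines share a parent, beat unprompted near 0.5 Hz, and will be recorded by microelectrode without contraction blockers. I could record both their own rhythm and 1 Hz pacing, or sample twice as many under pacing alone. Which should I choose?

Side effects of contraction blockers would be the first objection, but I won't be using any.

Still, the larger design would describe native behaviour using only manipulated samples. When the method itself acts on cells, even the reference group is shifted. Bafilomycin does this in assays of cellular recycling: it raises an upstream signal in the controls, probably through reactive oxygen, and can make the starvation response look smaller.

Pacing could compress my contrast too. It can hide APD differences in iPSC-derived clusters, probably because stimuli arrive before late-diastolic voltage differences emerge. I only suspect this in spheroids, but doubling the sample would not restore a suppressed effect.

I will record both ways. Two spontaneous minutes come first, without holding current, for APD, take-off potential and upstroke velocity, compared at overlapping cycle lengths. Pacing follows at 1 Hz, and slower if they allow, since high rates would selectively lose long-APD spheroids. APD and take-off differences that disappear under stimulation would support masking.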